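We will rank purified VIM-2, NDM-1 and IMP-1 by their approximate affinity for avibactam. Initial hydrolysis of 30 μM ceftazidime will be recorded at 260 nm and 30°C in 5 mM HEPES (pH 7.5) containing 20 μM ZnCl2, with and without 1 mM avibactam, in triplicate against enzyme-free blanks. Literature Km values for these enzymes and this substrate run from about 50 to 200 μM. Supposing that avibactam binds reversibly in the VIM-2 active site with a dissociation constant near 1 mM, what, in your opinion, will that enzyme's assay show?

A VIM-2 molecule entering the cuvette meets ceftazidime at a concentration below its Km, so its active site is empty most of the time. Avibactam at its dissociation constant occupies about half of the otherwise free enzyme. Such weak binding normally equilibrates well within the mixing time, so the competition is established before recording begins.

Over the next few minutes, the enzyme could destroy its inhibitor, since metallo-β-lactamases can slowly hydrolyse avibactam. Losing even a tenth would require turnover of 100 μM, which at roughly 10 nM enzyme means 10,000 cycles per molecule. Slow hydrolysis will not achieve that during an initial-rate measurement. It would become a concern only during a long preincubation with concentrated enzyme, which is unnecessary here.

The enzyme must also keep its zinc and remain at a steady pH. Avibactam is not a strong chelator, and 20 μM zinc supports the metal-loaded state. Although 5 mM HEPES is a light buffer, avibactam is normally supplied as its essentially neutral sodium salt, and hydrolysing all the ceftazidime would release only tens of micromolar acid. The enzyme should therefore still be in its normal active state when measured.

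For competitive binding, the inhibited rate divided by the control rate is (Km + S)/(Km(1 + I/Ki) + S). With S at 30 μM and I equal to Ki, this gives 80/130, or 0.62, for a Km of 50 μM, and 230/430, or 0.53, for a Km of 200 μM.

The VIM-2 assay should show a clear, partial slowing of the fall in absorbance at 260 nm, to about 55 to 60% of the control rate. Ignoring substrate competition would give an apparent inhibition constant of 1.15 to 1.6 mM. That is adequate for an approximate ranking, and correcting with each enzyme's own Km will help separate close values.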